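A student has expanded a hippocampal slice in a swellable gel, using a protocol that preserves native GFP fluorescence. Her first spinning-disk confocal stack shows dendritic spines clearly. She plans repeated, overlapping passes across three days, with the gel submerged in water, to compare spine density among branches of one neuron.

Question 1. What could distort her comparison?

GFP loses brightness with every pass and with time at room temperature, so branches recorded last may seem to lack thin spines.

Question 2. What should she change?

She should include 1% (w/w) EDTP, sold as Quadrol, in both the expansion water and the imaging water, then measure the expansion factor. It only slows the dimming, so exposure must remain low.

Question 3. How can she verify the benefit?

Long-term evidence is limited. She should compare final-to-initial intensity ratios, after background subtraction, in equilibrated spare gels with EDTP and pH-matched gels without it.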